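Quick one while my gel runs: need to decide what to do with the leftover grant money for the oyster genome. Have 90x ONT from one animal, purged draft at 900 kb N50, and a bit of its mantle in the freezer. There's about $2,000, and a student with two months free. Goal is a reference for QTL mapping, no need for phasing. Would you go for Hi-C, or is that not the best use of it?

Yes, I'd go for Hi-C, since QTL mapping benefits most from ordered chromosomes, but have the student reassemble first.

- If the reads are R10.4.1, run hifiasm --ont, which often handles oyster heterozygosity much better and costs only computing time. For R9, try NextDenovo. Get duplicated BUSCOs down to a few percent, because leftover haplotigs confuse scaffolding. If they persist, try discarding reads assigned to purge_dups haplotigs and reassembling with Flye, which then meets fewer allelic forks. Repeat with fresh depth cutoffs until none are flagged, and keep the round that best balances N50 and duplication. This is unproven in oysters, so check that BUSCO completeness holds. Your 900 kb draft is a workable fallback.
- Make one library from that mantle and sequence about 100 to 150 million 150 bp read pairs. Get a quote now, as $2,000 is tight and turnaround could consume the two months. Ask about tissue amount and storage, keep it frozen, and request a shallow test run, since mollusc preps can fail.
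- Scaffold with YaHS and leave two weeks for curation in Juicebox. Expect ten chromosomes for the common farmed species.

I'd skip Hi-C if your species already has a good chromosome-level reference. In that case, order your contigs with RagTag and put the money into genotyping. Likewise, if the mantle is degraded or the quote too high, a linkage map from your QTL families can anchor the contigs using Lep-MAP3 and Lep-Anchor, ideally with 150 or more offspring. That map will be a useful independent check on the scaffolds either way. More Nanopore coverage would be the poorest use of the money.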